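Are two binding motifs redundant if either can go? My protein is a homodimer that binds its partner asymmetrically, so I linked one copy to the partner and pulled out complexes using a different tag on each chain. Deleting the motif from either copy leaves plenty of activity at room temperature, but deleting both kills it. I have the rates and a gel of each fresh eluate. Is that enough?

Not yet. Losing the linked copy's motif can destabilize the complex after purification, even if the motif lies outside the dimer interface. The other copy escapes and forms wild-type dimers, which may cover for the defect in trans.

Analyze each construct by size exclusion with multiangle light scattering, using your assay temperature and buffer. Redundancy follows only if both single mutants remain one species of the expected mass without exchanging subunits. Free dimers or oversized assemblies mean you assayed a mixture, so draw conclusions only from the constructs that hold together.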